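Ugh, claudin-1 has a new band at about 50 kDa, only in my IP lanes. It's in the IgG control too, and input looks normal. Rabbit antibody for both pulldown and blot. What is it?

That's almost certainly the heavy chain of your IP antibody. Reducing sample buffer splits rabbit IgG into heavy chains at about 50 kDa and light chains at about 25 kDa, and your anti-rabbit secondary detects them. That's why it appears in the IgG control and not the input, and it doesn't mean anything is wrong with your pulldown.

Claudin-1 runs at about 20 to 22 kDa, so if you have a clear band there in the specific IP and none in the IgG lane, you can label the heavy chain and carry on. Light chain is the one to watch, since it sits just above claudin-1. For confirmation, run antibody and beads without lysate, or probe a spare IP lane with secondary alone.

If you need a cleaner blot, these are the options in the order I'd try them:

- Switch to a conformation-specific secondary, such as TrueBlot or VeriBlot, which prefers native IgG and largely ignores the denatured chains. Reduce and denature the samples thoroughly for this to work.

- Blot with a mouse anti-claudin-1 and an anti-mouse secondary cross-adsorbed against rabbit IgG. This is a good choice if you can borrow the antibody.

- Crosslink the antibody to the beads with BS3 or DMP, then elute with 0.1 M glycine at pH 2.5 and neutralise straight away. This is most useful for mass spectrometry or a partner near 50 kDa, though crosslinking can reduce binding.

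Avoid a light-chain-specific secondary for the claudin blot, because it removes the harmless band and keeps the one next to your target. An Fc-specific secondary is more useful here, since it leaves the 25 kDa region largely clear.

For the next run, use just 1 to 2 µg of antibody per IP with the same amount of control IgG, and separate on a 15% gel. If heavy-chain glare is the only nuisance, cut the membrane at about 35 kDa and image the lower piece alone.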